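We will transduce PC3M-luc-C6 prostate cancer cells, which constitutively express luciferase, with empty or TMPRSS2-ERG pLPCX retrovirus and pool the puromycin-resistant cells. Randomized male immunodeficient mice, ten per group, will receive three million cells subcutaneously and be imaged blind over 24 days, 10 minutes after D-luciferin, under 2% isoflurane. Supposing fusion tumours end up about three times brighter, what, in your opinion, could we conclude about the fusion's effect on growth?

We could reasonably conclude that TMPRSS2-ERG promotes the subcutaneous growth of these cells, provided the difference is clear against the variation among mice. Threefold more light suggests roughly threefold more viable tumour, or about one and a half extra doublings in 24 days.

Light is an indirect measure, so it is worth asking whether the fusion cells could simply be brighter per cell. Infection and selection are unlikely to do this. Both groups come from the same luciferase-expressing clone, receive the same vector backbone and undergo the same puromycin treatment, and pooling averages out the quirks of individual integration sites. ERG is a transcription factor and might shift reporter expression somewhat, but to explain the whole result it would have to triple the output of a constitutive reporter. The planned images would also expose such a shift. Because every mouse receives three million cells, brighter cells would give a threefold gap from the first session, whereas faster growth gives curves that start together and separate.

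The remaining design supports the comparison. Randomization and blinding limit bias, luciferin timing and anaesthesia are matched, and ten mice per group should usually resolve a difference of this size.

I would present the growth curves relative to each mouse's first image and report that the fusion increased tumour burden about threefold by day 24, as measured by bioluminescence in this xenograft model.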